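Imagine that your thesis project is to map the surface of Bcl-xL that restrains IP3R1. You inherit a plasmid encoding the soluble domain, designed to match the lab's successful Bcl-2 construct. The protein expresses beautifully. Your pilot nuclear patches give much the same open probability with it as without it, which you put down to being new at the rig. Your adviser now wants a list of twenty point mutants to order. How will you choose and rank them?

You cannot rank losses of function until your parent protein has a function to lose. Yours is missing its membrane anchor. Purified Bcl-2 inhibits this channel without one, but Bcl-xL apparently cannot, although they bind the same receptor regions. Build on that plasmid and all twenty mutants may look dead.

So first, rebuild the parent as human residues 1–233, with His6 at the N terminus to leave the anchor free.

Second, prove that the tail survived, using intact mass or isoelectric focusing. Bacteria can trim it while your tag and gel look fine. If that happens, turn to inclusion bodies or cell-free synthesis with nanodiscs.

Third, give the protein an independent job on a membrane. Mix dye-loaded liposomes with 100 nM Bax, 20 nM cBid and 8–500 nM Bcl-xL, and normalize to release without Bcl-xL. Look for half inhibition in the low tens of nanomolar. The anchorless form may need micromolar amounts, despite being helical and harder to melt.

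Fourth, find a submaximal baseline. Try 1 µM IP3, 200 nM free calcium and 5 mM ATP, aiming for channels open about a quarter of the time. Saturating IP3 can mask inhibition. Also try about 100 nM IP3, because whether Bcl-xL sensitizes the channel is still disputed.

Fifth, compare 0.1, 0.3 and 1 µM full-length protein with vehicle, your inherited construct and purified anchorless Bcl-2. If your inherited construct is the only inactive protein, the anchor is required in your assay. Do run this, since the evidence is sparse, covers one isoform and establishes neither the mechanism nor what happens in cells.

Sixth, test full-length K87D, which should leave opening near baseline. It is less stable and severalfold weaker against Bax, so confirm that your batch still protects liposomes.

Now order surface substitutions, starting around K87, in the full-length background. Rank them by lost channel inhibition, counting only those with intact tails and retained liposome activity.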